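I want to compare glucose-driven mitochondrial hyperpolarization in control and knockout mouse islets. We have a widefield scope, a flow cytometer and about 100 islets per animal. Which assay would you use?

I would image intact islets on the widefield with rhodamine 123 in quench mode. Each islet serves as its own baseline, and the signal is less sensitive than TMRM to glucose-induced plasma membrane depolarization. Flow cytometry requires dispersal, which costs cells and stresses the survivors.

Rest the islets overnight, then load with 10 µg/mL dye for 15 minutes at 37°C in Krebs-HEPES containing 3 mM glucose and 0.1% BSA. Perfuse without dye for 15 minutes at about 1 mL/min, keeping the chamber warm. Image every 5 to 10 seconds with a 10x or 20x objective, FITC filters and dim light.

Record 5 minutes at 3 mM glucose, 15 minutes at 17 mM, and 5 minutes with 5 µM FCCP. Glucose should lower fluorescence, and FCCP should raise it above baseline. If FCCP gives no rise, increase the loading. FCCP sticks to tubing, so rinse with ethanol and then buffer between runs.

Aim for three runs of 8 to 10 size-matched islets per mouse, starting with five or six mice per genotype. Placing control and knockout islets at known positions in the same chamber removes much of the run-to-run variation. Subtract background, correct drift using a low-glucose control run, and compare the percentage drop and initial slope, with the mouse as your n. Check the result scaled to the baseline-to-FCCP range too, since loading affects amplitude. Avoid oligomycin as a reference, because it can dim the signal without hyperpolarization in insulinoma cells, and possibly in islets.

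A smaller response could also mean that the knockout starts out more polarized or differs in mitochondrial content. To test the former, image spare islets equilibrated with 10 nM TMRM, ideally alongside a plasma membrane potential indicator. If you have UV excitation, NAD(P)H autofluorescence in unstained islets helps show whether a defect lies upstream of the respiratory chain. I would choose flow only if the knockout is mosaic or changes islet composition and you need to gate on a reporter.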